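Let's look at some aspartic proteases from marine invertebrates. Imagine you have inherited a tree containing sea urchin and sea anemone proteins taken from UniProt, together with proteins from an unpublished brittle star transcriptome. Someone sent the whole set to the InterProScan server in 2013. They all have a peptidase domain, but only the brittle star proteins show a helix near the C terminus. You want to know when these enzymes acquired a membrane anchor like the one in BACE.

Before you draw a gain on the brittle star branch, ask what else sets those sequences apart. They were new to the database. At that time, the server could quietly withhold transmembrane predictions from anything matching UniProt exactly, reportedly because of a license restriction. Change just one amino acid, and the helices came back. So your tree may be showing you which proteins had been deposited.

What should you do? Give all the unedited sequences directly to TMHMM and SignalP. Until then, the urchin and anemone proteins are undetermined. Next, look at where each helix lies. One beyond the peptidase domain, near the C terminus, supports anchoring, while one at the very beginning may be a signal peptide. If you still see none, compare with transcripts and homologs, because a truncated gene model can lose its anchor too.

Now, this warning comes from practical experience, and we have no failure rate. You can test your own server by submitting human BACE1 from UniProt twice, once with a single substitution. If only the edited copy shows the helix, you have the problem.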